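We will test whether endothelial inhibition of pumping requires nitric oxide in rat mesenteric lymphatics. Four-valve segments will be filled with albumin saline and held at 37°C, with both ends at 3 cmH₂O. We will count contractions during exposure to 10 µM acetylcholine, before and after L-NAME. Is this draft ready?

One fixed stimulus will decide the outcome, which misleads whenever it is too weak for the specimen. Segments this long rarely respond to gradients up to 4 cmH₂O, probably because shear is inadequate. Flow studies therefore use two-valve segments or 1 mM luminal L-arginine, keeping arginine out of blockade experiments because it often defeats L-NAME.

That failure needs a stimulus delivered by flow. Acetylcholine acts directly on endothelial receptors, whatever the segment's resistance, so proceed as drafted.

1. Equilibrate for 45–60 minutes and record baseline frequency.
2. Apply acetylcholine, expecting roughly 30% slowing, and wash it out.
3. Add 100 µM L-NAME to the bath for 20–30 minutes.
4. Record a new baseline and repeat the acetylcholine, which should now have little effect.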